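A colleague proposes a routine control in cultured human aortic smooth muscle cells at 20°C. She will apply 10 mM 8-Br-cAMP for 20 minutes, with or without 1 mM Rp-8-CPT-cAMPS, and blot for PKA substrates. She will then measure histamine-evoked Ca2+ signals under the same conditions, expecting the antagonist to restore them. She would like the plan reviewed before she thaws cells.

The customary approach is to confirm inhibition on a blot and expect function to follow, but here the blot overstates the functional block. The antagonist abolishes the phosphorylation evoked by 8-Br-cAMP, while maximal suppression of the Ca2+ signal stays the same. With PGE2, it removes only part of the phosphorylation and again spares the maximum. Relying on one high dose could lead her to dismiss PKA wrongly.

My main request is that she titrate 8-Br-cAMP from an ineffective concentration through to the plateau in both arms, taking lysates from sister wells. She should fit maximal suppression and pIC50, the negative base-ten logarithm of the half-maximal molar dose. Control minus inhibited pIC50 gives ΔpIC50, and raising ten to that power gives the change in sensitivity. She can expect to need about three times as much agonist.

I recommend going ahead with those curves added and the expectation rewritten as no evoked phosphorylation, a preserved functional maximum and a rightward shift.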